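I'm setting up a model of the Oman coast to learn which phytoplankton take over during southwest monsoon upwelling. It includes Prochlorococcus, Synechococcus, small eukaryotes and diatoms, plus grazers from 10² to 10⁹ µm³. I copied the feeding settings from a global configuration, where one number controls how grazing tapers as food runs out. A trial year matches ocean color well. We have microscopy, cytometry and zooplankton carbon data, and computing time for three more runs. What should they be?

Spend two runs on feeding thresholds that increase with grazer volume, and the third on a uniform threshold as a control. Your inherited taper gives every grazer the same low-food behavior, which can leave cyanobacteria ruling the coast and diatoms rarest while ocean color still matches. The likely cause is excess protection for the best nutrient competitors.

For the first run, use T = 0.012·V^0.27, with V in µm³. Your thresholds will span roughly 0.04 to 3 mmol C/m³, keeping tiny cells under pressure while larger ones multiply. For the second, raise the coefficient to 0.025. For the control, use T = 0.5 throughout. Freeze all other settings.

In each run, a grazer's available food X is its preference-weighted prey total minus T, floored at zero. Its specific intake, divided among its prey, is gmax·X/(X + k)·(1 − exp(−ΛX)). Here gmax is the maximum rate, k is the half-saturation constant and Λ is 1 m³/mmol C.

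This approach has had little regional testing, so let your observed coast-to-offshore composition, monsoon succession and ratio of zooplankton to phytoplankton carbon pick the winner.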